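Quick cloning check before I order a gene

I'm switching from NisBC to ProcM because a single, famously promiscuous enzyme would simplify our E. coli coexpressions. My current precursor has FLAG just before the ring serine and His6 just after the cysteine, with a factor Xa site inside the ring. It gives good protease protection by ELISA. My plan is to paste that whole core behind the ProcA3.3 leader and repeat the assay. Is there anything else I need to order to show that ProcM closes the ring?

Yes, order a version carrying HA where FLAG is now, plus an anti-HA antibody, and treat that as your main construct.

Pasting in the core hands ProcM two tags as well as a ring sequence, and all of it is substrate. Promiscuity toward natural peptides is no promise that it will accept the dense, mostly negative charge of FLAG right next to your serine. You could have the right leader and a healthy enzyme and still see no cyclization. HA is much less charged and can make the difference. While editing, check your linkers for charged stretches too.

Test the FLAG design alongside it, expecting that it may fail. That comparison is worthwhile because the advice has little evidence behind it, and whether FLAG hinders dehydration or ring closure is unknown.

For each design, bind one tag and probe the other. Divide the signal after factor Xa by the signal after mock treatment and multiply by 100. Count protection only above that of controls lacking ProcM, or with alanine replacing the serine or the cysteine.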